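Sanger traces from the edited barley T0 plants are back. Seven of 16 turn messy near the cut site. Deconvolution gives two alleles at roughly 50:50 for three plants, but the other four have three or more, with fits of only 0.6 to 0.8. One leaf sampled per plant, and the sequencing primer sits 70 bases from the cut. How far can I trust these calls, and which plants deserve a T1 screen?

Take the three 50:50 plants forward, and hold the other four until you have resequenced them. All seven are probably edited, provided the traces are clean before the cut and your wild type reads cleanly throughout.

Two-allele calls with fits above about 0.9 are usually reliable, but check whether one allele is wild type or in frame. Fits of 0.6 to 0.8 cannot support exact alleles or percentages. Barley is diploid, so extra alleles mean chimerism, a poor read or a coamplified paralogue. Your primer may contribute, because the first 30 to 50 bases are unreliable and leave little sequence for alignment.

- Resequence from both sides with primers 150 to 250 bases from the cut, alongside wild type.
- Sample two or three tillers separately. Differences between tillers indicate chimerism, and amplicon sequencing will resolve stubborn mixtures.
- Align the nine clean traces to the reference, since homozygous edits also read cleanly.

Screen about 16 to 24 T1 seedlings per plant, favouring parents with two frameshifts. For a heterozygote with one unlinked T-DNA locus, only one in 16 will be homozygous and transgene-free, so sow about 48.

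Chimeric plants remain useful backups. Harvest their spikes separately and sow from tillers whose flag leaves show the strongest editing.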